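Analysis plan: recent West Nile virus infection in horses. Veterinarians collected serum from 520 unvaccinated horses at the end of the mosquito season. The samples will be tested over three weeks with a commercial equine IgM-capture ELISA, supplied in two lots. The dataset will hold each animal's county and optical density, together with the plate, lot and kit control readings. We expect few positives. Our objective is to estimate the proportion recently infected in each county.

A negative result will enter the analysis only if an independently confirmed West Nile IgM-positive horse serum read positive in the same run. We will select a weak, reproducible serum, since a strong one could survive a partial loss of sensitivity, and run a negative horse serum beside it.

Kit criteria alone are insufficient because positive and cutoff controls can consist of biotinylated IgM. This links the capture antibody straight to streptavidin-enzyme, and so passes when defective antigen or detection antibody leaves infected horses undetected. How many kits are built this way is unknown.

**Control composition.** We will ask the supplier what the controls contain. Failing a clear answer, we will run them with and without antigen and detection antibody. Persistent signal will indicate that they bypass those reagents.

**Lot acceptance.** Before study testing, both lots will be screened side by side on 8 to 10 known sera covering negative, weak and strong reactions. Twofold dilution endpoints will be compared for subtler differences. This screen is too small to estimate sensitivity.

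**Monitoring.** The independent positive's optical density and ratio to cutoff will be plotted by run and lot. Values outside the mean ± 3 standard deviations of repeated good runs will be investigated. Any run in which it is not positive will be rejected.

**Unverified plates.** Samples lacking proof of a working assay will be repeated with known positives, tested by another validated assay or referred to a reference laboratory. County estimates will wait, because a failed assay returns zero whatever the true prevalence.

**Faults.** For troubleshooting only, we will exchange reagents singly between working and suspect lots to find which restores the signal. We will inform the manufacturer, repeat affected samples and revalidate after component changes.

**Limitations.** These measures do not address horses bled before IgM develops or cross-reactions with other flaviviruses.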